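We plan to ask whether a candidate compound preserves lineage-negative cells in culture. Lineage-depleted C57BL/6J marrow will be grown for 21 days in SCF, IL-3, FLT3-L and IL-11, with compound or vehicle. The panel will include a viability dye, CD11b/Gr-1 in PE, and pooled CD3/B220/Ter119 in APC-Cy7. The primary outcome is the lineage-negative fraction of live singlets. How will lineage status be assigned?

The customary choice is a fluorescence-minus-one (FMO) gate, but here it would undercount lineage-negative cells. Mast cells can dominate these cultures by about two weeks and can bind antibodies nonspecifically, forming a broad, dim population that passes for lymphoid or erythroid cells. An FMO cannot show binding by antibodies it omits.

For each treatment, we will therefore prepare a full stain, an FMO and an identically handled isotype tube. That tube will retain the whole panel, except that CD3/B220/Ter119 will be replaced by controls matched for isotype, fluorochrome and concentration.

We will add FcεR1α in its own channel and report lineage-negative FcεR1α-positive and FcεR1α-negative cells separately, so that a gain in mast cells is not read as preservation of immature cells. Fresh marrow will be stained to confirm that true positives clear the gate, since a higher boundary can lose dim ones and isotypes can differ from the real antibodies in stickiness.

Wherever the isotype tube stains above the FMO, we will place the boundary above its dim population. Where they agree, we will keep the FMO boundary.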